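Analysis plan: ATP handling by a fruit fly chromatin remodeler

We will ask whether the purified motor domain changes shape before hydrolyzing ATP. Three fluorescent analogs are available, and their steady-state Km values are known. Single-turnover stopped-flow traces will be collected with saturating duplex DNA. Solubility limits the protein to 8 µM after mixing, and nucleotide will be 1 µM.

Analog selection will rest on diphosphate affinity. Ranking by Km would overlook the fluorescence lost when product dissociates, which can hide or reverse a small conformational rise.

For each diphosphate, we will plot the observed rate of binding to the motor-DNA complex against concentration. The slope gives kon and the intercept gives koff, which an unlabeled ADP chase will verify. From Kd = koff/kon, in µM, we will estimate retention as 8/(8 + Kd). We will advance the best-retained candidate, ideally with Kd below 1 µM, provided its triphosphate is cleaved and binds several times faster than the following step.

Endpoints will be compared with direct diphosphate binding, and slow rates with quench-flow and phosphate biosensor measurements. Equal rates will leave the order unresolved. We will assign a pre-cleavage change only if the phase persists with similarly labeled ATPγS that remains uncleaved, plateaus in rate with increasing protein, and survives with a single isomer.

If every product binds weakly, the model will include release, and an absent phase will be reported as inconclusive.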